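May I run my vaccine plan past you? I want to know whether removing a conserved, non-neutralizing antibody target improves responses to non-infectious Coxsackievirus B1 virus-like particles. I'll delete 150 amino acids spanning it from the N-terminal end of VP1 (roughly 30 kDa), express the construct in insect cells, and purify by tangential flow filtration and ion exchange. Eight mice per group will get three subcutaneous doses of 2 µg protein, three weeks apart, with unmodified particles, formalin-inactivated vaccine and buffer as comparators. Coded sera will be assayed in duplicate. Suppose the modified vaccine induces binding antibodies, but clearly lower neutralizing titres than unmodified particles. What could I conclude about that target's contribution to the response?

Enterovirus particles depend on VP1, VP3 and VP0 or VP2 each folding into an eight-stranded barrel and packing together. Most strongly neutralizing antibodies recognize surfaces created by that folding and assembly, whereas binding antibodies can arise perfectly well against misfolded protein.

So how much are you removing? At roughly 110 daltons per residue, a 30 kDa VP1 has about 270 to 280 amino acids, and 150 is over half of it. The N-terminal extension accounts for only roughly the first 70. Your deletion would run well into the barrel, taking several strands and the BC loop, itself a neutralizing site. I wouldn't expect the remainder to fold or assemble into normal particles. Filtration and ion exchange could still recover aggregates, and dosing by protein mass would conceal the difference.

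That means binding antibodies with poor neutralization are just what I'd predict from a broken antigen, whether the conserved target normally helps, distracts or does nothing. Your comparators can't separate those possibilities, so you couldn't conclude anything about that target's contribution.

I'd restrict the change to the short epitope itself, leaving the barrel intact. Before immunizing mice, compare the new preparation with unmodified particles by electron microscopy, size analysis and binding of a conformation-dependent neutralizing antibody. If those match, a difference in titres would tell you something about the target.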